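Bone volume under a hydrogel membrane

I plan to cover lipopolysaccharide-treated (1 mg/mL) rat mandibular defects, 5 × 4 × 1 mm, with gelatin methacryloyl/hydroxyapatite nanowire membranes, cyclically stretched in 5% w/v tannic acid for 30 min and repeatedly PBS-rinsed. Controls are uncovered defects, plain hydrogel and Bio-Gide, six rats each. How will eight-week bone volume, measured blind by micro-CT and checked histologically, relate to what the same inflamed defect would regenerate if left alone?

Your defect holds about 20 mm³, so the first thing I would compare with that volume is the tannic acid carried in. A membrane of similar volume might contain roughly 2 mg of gelatin and retain 0.2–1 mg of tannic acid. Released all at once into 20 μL, that would be many millimolar, well above the tens of micromolar that can harm cultured cells. However, repeated rinsing removes the readily released fraction, and the remainder is bound to gelatin. Release over several weeks would be roughly 10–30 μg a day. If local perfusion clears a few millilitres daily, that means low micromolar concentrations, with protein binding lowering the free level further. Sustained killing would need release about ten times faster, which would also exhaust the supply within days. At the likely exposure, antioxidant and anti-inflammatory effects are more plausible.

The mineral could also be mistaken for bone on micro-CT. But a nanowire loading of a percent or a few contributes only tens of milligrams of hydroxyapatite per cubic centimetre, against bone thresholds in the hundreds. Your histology provides a further check.

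Finally, the controls could catch up. The defect holds at most about 20 μg of lipopolysaccharide per filling, and its effect will fade well before eight weeks, allowing some spontaneous repair. Still, early inflammation and soft-tissue ingrowth occur during the first couple of weeks, when a membrane matters most, so complete filling of uncovered defects is unlikely.

I would expect more bone under your membrane than the same inflamed defect would regenerate alone, with the uncovered group showing partial healing. That group, given the same lipopolysaccharide treatment, is a fair estimate of unaided repair, so the difference can be read as the benefit of the finished membrane. Its exact size, and the ranking against Bio-Gide, will have to come from your measurements.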